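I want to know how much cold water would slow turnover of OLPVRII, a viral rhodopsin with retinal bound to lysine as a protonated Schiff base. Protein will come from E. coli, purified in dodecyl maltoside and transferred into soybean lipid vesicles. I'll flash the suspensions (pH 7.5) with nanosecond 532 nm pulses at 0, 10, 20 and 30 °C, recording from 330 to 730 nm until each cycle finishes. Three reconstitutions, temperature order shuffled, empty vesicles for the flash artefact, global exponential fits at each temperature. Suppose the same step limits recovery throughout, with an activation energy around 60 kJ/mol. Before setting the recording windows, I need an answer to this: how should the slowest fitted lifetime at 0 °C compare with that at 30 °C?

With one step limiting recovery, the slowest lifetime is the reciprocal of its rate constant and follows the Arrhenius relation.

Could pH 7.5 deprotonate enough resting Schiff base to distort the comparison? Its pKa would have to be near 7.5, whereas microbial rhodopsins typically have values of about 10 or higher, leaving well under 1% deprotonated. That fraction would also absorb in the near ultraviolet and be essentially unexcited at 532 nm, so it will not affect the lifetimes.

The ratio is therefore:

τ(0 °C)/τ(30 °C) = exp[(60,000/8.314) × (1/273.15 − 1/303.15)] = exp(2.61) ≈ 14.

The corresponding factors are about 2.3 at 20 °C and 5.4 at 10 °C. Recording for five lifetimes captures over 99% of recovery, so set that window at 30 °C and scale the others from it.

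**The slowest lifetime should be roughly 14 times longer at 0 °C than at 30 °C, and needs a window about 14 times as long.**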